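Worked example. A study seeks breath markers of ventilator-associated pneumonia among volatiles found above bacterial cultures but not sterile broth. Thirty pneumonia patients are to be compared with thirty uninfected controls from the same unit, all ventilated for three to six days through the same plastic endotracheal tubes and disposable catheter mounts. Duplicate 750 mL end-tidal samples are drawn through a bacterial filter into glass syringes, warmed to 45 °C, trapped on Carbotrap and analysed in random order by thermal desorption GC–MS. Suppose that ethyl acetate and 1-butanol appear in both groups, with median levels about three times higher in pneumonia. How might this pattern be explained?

Scale is the first consideration. At 1 ppb, a 750 mL sample holds roughly 30 pmol, or 2–3 ng, of either compound, which is measurable and far below sorbent capacity. The accompanying 30 mg or so of water could worsen trapping, but both groups are similarly humid, so losses should be proportional and are unlikely to create a threefold difference.

Plastics, disinfectants and supply gas could contribute volatiles, and absence from sterile broth does not exclude these sources. However, the equipment, unit and ventilation period are shared. Emissions would have to at least triple in one group, so they explain the common baseline much better than the excess. Host metabolism and colonising microbes can also supply that baseline.

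The harder question is whether lung bacteria produce enough. With alveolar ventilation near 5 L/min, each extra ppb represents roughly 12 nmol exhaled per hour. Blood flows at a similar rate and dissolves these compounds roughly a hundred to a thousand times better than air does, so most alveolar production would be carried away. The source might therefore need to supply micromoles per hour, or around 0.1–1 fmol per cell per hour from ten billion bacteria. That is demanding but conceivable, and production in airway secretions would reach the breath more directly.

The likeliest explanation is a shared background plus a real pneumonia-associated increase, to which bacterial metabolism plausibly contributes. Both compounds are candidate quantitative markers. Establishing bacterial origin, as opposed to altered host metabolism or treatment, would require levels to track the organism and its load, with inspired gas measured alongside.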